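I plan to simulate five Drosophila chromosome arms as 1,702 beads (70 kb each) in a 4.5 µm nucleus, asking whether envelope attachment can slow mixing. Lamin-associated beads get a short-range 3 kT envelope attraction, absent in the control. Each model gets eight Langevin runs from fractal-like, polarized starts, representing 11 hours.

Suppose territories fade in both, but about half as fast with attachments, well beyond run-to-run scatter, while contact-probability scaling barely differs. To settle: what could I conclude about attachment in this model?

A territory measure responds to how far whole arms have spread into one another's space. If attachment did nothing to mixing, both models would lose their starting arrangement at the same rate, within run-to-run scatter. The polarized, fractal-like starts supply the initial territories, but both models share them, so they cannot by themselves produce a twofold difference. Similar contact scaling is no contradiction, because it averages contacts within arms and can be quite insensitive to how different arms interpenetrate.

One concern is that every attachment has the same 3 kT strength, whereas real sites probably vary. That depth gives a Boltzmann weight of about 20, so individual contacts are reversible, while several neighbouring beads can hold a segment much longer. A spread of affinities could change the size of the slowing. To remove it, though, most sites would have to bind too weakly to restrain the arms, and that would be a different model. Uniform affinity limits how far you can transfer the factor of two to real nuclei, but does not undermine your comparison.

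Another is that drawing beads towards the wall could lower overlap simply by redistributing them. That may contribute, but a purely geometric effect would mainly shift the curve or its eventual plateau, whereas you describe territories fading in both models at different rates. The redistribution is also itself caused by attachment, so it bears on how attachment works. Your existing trajectories can show its extent through radial density profiles.

You can conclude that, in this model, envelope attachment slows the loss of territories about twofold over the simulated 11 hours, without preventing it or appreciably changing contact-probability scaling. State that for 3 kT attachments and these starting configurations. The relative slowing is firmer than the absolute times, which depend on your mapping from simulation steps to hours.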